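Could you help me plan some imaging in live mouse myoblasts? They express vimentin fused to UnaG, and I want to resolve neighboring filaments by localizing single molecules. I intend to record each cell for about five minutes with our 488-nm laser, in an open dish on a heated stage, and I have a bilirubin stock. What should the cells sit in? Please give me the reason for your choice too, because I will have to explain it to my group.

Use an oxygen scavenger together with bilirubin. Make phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8, 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. Image at about 300 W/cm².

The optical reason is well understood. UnaG darkens mainly when its bilirubin is photo-oxidized, so an aerated dish costs photons. Blinking continues without aeration because the protein binds fresh bilirubin. Scavenging slows switching off about fivefold in isolated protein and brightens molecules in fixed cells, although the size of the gain in live cells is unknown.

The medium also protects Cos7 cells, which otherwise stop moving under prolonged light at this intensity. The reason for that is unsettled. The enzymes may reduce reactive oxygen species, or bilirubin, which absorbs blue light, may suffice alone.

Myoblasts may respond differently, so follow their movement, shape and viability after your five-minute exposure, beside unilluminated cells in this medium and in ordinary medium. Unless they tolerate it poorly, record with both enzymes and bilirubin.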